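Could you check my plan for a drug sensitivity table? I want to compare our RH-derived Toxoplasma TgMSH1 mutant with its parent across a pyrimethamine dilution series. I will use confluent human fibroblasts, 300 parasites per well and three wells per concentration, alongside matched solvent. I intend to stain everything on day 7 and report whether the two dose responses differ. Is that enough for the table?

Yes, that design will do. These two strains need a longer assay in atovaquone, clopidol, antimycin A or myxothiazol, where counting at about day 12 exposes a survival advantage that the usual endpoint can miss. Your drug is pyrimethamine, an antifolate, and the mutant shows no advantage in it even with the extra incubation.

Seed both strains on the same day from freshly counted suspensions. Allow 4–5 hours for invasion, then change to pyrimethamine or solvent, keeping the solvent concentration equal throughout. Make sure the series runs from little inhibition to complete inhibition. Leave the plates undisturbed, fix with 100% methanol on day 7 and stain with crystal violet.

At each concentration, calculate 100 × plaques in drug / plaques in solvent, using each strain's own controls. Repeat on independent days so that you can compare the curves against normal variation between runs. Keep your day-7 endpoint, and if the curves overlap, enter the mutant in the table as having the parent's sensitivity to pyrimethamine.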